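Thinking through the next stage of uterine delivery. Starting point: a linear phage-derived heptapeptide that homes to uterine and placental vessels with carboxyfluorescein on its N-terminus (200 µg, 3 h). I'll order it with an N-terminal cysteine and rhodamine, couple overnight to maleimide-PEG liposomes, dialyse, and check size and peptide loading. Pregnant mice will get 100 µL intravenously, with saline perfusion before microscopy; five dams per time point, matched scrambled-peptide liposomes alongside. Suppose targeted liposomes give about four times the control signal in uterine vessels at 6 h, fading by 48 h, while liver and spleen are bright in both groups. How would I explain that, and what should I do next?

An added cysteine could disturb binding in so short a peptide. However, the N-terminus already tolerates bulky carboxyfluorescein, and coupling consumes the thiol while leaving the seven residues intact. A loss large enough to abolish homing is also incompatible with a fourfold advantage over scrambled peptide.

The dose could instead be limiting. The original 200 µg is roughly 150 nmol, whereas 100 µL of liposomes, assuming 10 mM lipid and 1–5% coupling, carries roughly 10–50 nmol. Against that, each 100 nm particle displays hundreds to thousands of peptides and circulates for hours, while free peptide is largely cleared within minutes to tens of minutes. Avidity and exposure should compensate comfortably, even with substantial liver and spleen uptake.

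The likeliest explanation is sequence-dependent binding to uterine vessels, with fading by 48 hours as circulating liposomes run down and bound material is released or degraded. Bright liver and spleen in both groups reflect ordinary macrophage clearance. Because rhodamine reports the peptide, the next step is to load a separately traceable cargo and quantify it in uterus, placenta, fetus, liver and spleen at about 6 and 24 hours. Endothelial co-staining and competition with free peptide would confirm location and specificity before a therapeutic payload is tested.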